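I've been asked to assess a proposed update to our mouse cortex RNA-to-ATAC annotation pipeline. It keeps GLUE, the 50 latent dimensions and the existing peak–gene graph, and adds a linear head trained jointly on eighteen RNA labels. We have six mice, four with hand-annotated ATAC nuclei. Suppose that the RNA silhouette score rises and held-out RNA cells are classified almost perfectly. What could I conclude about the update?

Both scores come from the kind of data that the new objective is trained on, whereas the pipeline exists to serve a different kind. Optimizing one side of a joint model can flatter that side while costing the other. Probably the geometry shifts to suit distinctions that only one measurement follows, though I can't treat that as established.

Tighter RNA clusters would tell me that the head did its job. ATAC nuclei from adjacent cortical layers could meanwhile be swapped more often, and I'd be approving a regression. Holding out RNA cells wouldn't reveal it.

So I could conclude nothing about better transfer. An added RNA classifier usually brings no gain there, and for GLUE I should expect a loss, shared types included.

I'll keep unsupervised integration with a 30-neighbor vote as our default. The candidate gets the original loss plus λ × RNA cross-entropy, against λ = 0, with the same vote and seeds. Two annotated mice will serve to select λ, and the other two to measure mean per-type recall on ATAC nuclei of shared types. I'll approve the update only if that figure rises by more than it varies between runs.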